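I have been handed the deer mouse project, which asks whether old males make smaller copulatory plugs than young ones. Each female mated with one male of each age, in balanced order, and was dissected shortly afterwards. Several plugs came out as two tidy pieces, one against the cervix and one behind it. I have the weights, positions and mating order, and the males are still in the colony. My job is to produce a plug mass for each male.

Two pieces and two males invite a simple pairing, but what tells me that the break follows the boundary between ejaculates? In bank voles, the cervical piece can contain both males' material, leaving only part of the second male's behind it. Pairing by position then credits the first male with whatever the second deposited in front. No weighing will recover that amount.

I will keep each piece's position and mass, plus the total, but enter both males' masses as missing for these females and report how many I excluded. Intact plugs could also be fused, so their origin is unconfirmed.

The age comparison needs fresh measurements. I will rest each male for at least a week, mate him to a female who has no other partner, and weigh that plug. Seminal vesicle mass could substitute if I first show that it predicts single-male plug mass in our colony.

The vole evidence is slim and gives no mixing rate for deer mice. Isotope-labelling one male per pair and analysing both halves of each piece would let me check.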